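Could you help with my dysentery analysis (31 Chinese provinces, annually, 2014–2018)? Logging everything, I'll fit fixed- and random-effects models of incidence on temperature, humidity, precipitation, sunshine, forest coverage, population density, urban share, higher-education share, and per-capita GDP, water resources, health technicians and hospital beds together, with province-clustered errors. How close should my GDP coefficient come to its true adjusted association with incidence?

The precision depends on how much GDP varies independently of your other eleven predictors. You have 155 observations, but fixed effects discard all differences between provinces. With growth of roughly 7–8% a year, log GDP has a within-province standard deviation of only about 0.1. Urban share, higher education, technicians and beds all rose fairly steadily over those same years. If they explain roughly 85–95% of that variation, the independent part has a standard deviation of just 0.02–0.04, and the standard error is inflated about 2.5- to 4.5-fold.

Compare that with unexplained variation in log incidence, perhaps 0.15–0.25. Dividing 0.2 by the product of 0.03 and the square root of 155 gives a rough standard error of 0.5. That is as large as a plausible elasticity, so the overlap matters. Clustering allows for serial correlation but cannot restore the missing information.

Random effects recover some information from differences between provinces, but there are only 31, and richer ones also tend to be more urban and better educated. The gain is probably modest, and it requires persistent provincial differences, such as sanitation and reporting, to be unrelated to your predictors.

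You should therefore not expect a close estimate. Collinearity does not itself bias the coefficient, but a miss of around 0.5 would be unsurprising, with a 95% interval of roughly ±1. A true elasticity of −0.5 could come out near zero, near −1, or occasionally positive. Check this by regressing log GDP on the other predictors and province indicators and examining the residual spread. Report the interval, and test the socioeconomic variables jointly or combine them into a development index, accepting that this answers a broader question. Isolating GDP precisely would probably need more years or prefecture-level data.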